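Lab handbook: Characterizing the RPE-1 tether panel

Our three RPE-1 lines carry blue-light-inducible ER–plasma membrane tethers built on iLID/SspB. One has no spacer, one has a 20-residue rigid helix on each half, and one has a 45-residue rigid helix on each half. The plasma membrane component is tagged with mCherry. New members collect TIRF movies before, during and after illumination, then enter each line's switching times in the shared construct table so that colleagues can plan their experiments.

A rushed entry would give all three lines one recovery time, or rank the spacer-free line as the most persistent because its partners seem most concentrated. Both are wrong. Expect the 45-residue line to form contacts fastest, build the largest islands, recover slowest and remain furthest above baseline. Normalizing to the peak will not erase the kinetic differences.

1. List the estimated gaps. At 0.15 nm per residue, the helices add about 6 and 14 nm to a starting gap near 9 nm. Mark these as estimates, because they are calculated.
2. Match expression and light intensity. Extra protein enlarges contacts just as a longer spacer does, and stronger light speeds switching in both directions.
3. Keep blue light off during recovery, and record until the slowest line stabilizes. Even spacer-free contacts can need several minutes to fall by half, so the photoswitch's relaxation time is a poor guide.
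4. Build masks from mCherry with top-hat filtering and Otsu thresholding, removing intracellular puncta already present at baseline. This avoids counting ER structures or vesicles.
5. Log area fraction A, mean size and density. Spacers mainly alter size rather than number, and TIRF intensity alone confounds contact amount with gap width.
6. Obtain rates from A(t) = A₀ + ΔA(1 − exp(−k_on·t)) for formation and A(t) = P + (A_peak − P)exp(−k_off·t) for recovery. Always fit P, because forcing it to baseline hides lingering contacts and distorts the rate.
7. Enter both half-times, ln2/k, the residual fraction, (P − A₀)/(A_peak − A₀), and the recording length. A residual shows incomplete recovery only over that period.
8. Recommend shorter tethers for repeated switching, subject to a baseline check between pulses. Note that narrow gaps can shut out STIM1 and Kv2.1 even when MAPPER enters.

The mechanism behind this ordering is unproven. Characterize flexible linkers, longer helices or other organelles from scratch.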